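When one reading adds several contributions, a fall in one can be buried by a rise in another. Suppose only rare cells in a culture take up DNA. A drug meant to block uptake can raise the total DNA inside cells, probably because it makes the others leaky. Any real inhibition disappears into the sum.

**Exercise.**

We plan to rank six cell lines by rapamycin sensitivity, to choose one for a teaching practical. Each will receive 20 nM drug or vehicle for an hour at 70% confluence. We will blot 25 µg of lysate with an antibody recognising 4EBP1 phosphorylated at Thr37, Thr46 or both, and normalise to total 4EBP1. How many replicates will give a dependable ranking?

**Solution.** Before counting replicates, notice that this band also has more than one contributor. If they move oppositely, repetition only measures their net change more precisely.

Doubly phosphorylated 4EBP1 corresponds to genuine uptake, the thing being inhibited. Singly phosphorylated protein corresponds to leakage, although no damage is needed: a molecule that loses one phosphate simply goes on binding the antibody. The single form can therefore grow as the double form shrinks, and a sensitive line could rank last. How much this happens in each line must be measured.

A flat Western need not mean resistance, so change the readout first. Digest 100–200 µg of each lysate, keeping both sites on one peptide, and add equal amounts of heavy standards for each form to every digest. Capture with the same antibody and quantify each form against its standard by mass spectrometry, correcting with a separately captured unmodified 4EBP1 peptide. Pilot repeated captures and independent cultures, then set the replicate number from the variation in each form.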